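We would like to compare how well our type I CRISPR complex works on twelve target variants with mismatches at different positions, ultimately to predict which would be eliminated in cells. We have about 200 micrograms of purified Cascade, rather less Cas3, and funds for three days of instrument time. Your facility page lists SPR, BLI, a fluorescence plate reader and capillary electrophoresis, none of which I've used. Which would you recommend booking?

I'd book the fluorescence plate reader. Elimination depends on both Cascade binding and Cas3 recruitment, and some mismatched targets bind well yet are barely degraded. A plate assay captures both steps and uses little Cas3.

Use duplex targets of about 100 bp, with a fluorophore and quencher positioned so that Cas3 unwinding and degradation separate them. Copy a published design for your subtype and test it on the perfect match first. Shared labelled PCR primers keep costs down.

Start with 20 microlitre reactions containing 10 nM DNA, 30 nM Cascade and 100 nM Cas3 in HEPES pH 7.5, 75 mM KCl and 10 mM magnesium chloride, plus any other metal your Cas3 needs. Prebind for 30 minutes at 37 °C, add 2 mM ATP and read every 30 seconds for an hour. Two hundred wells take roughly 50 micrograms of Cascade and 40 of Cas3.

- On day one, find the lowest useful Cas3 concentration and check controls lacking ATP, Cas3 or a valid PAM.
- On day two, compare initial rates for all twelve variants and the perfect match in triplicate.
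- On day three, repeat without prebinding, adding Cascade last, to expose slow target recognition.

Use black, low-binding plates and single-use Cas3 aliquots, and ask the facility to help set the gain.

BLI is the best alternative if Cas3 runs short or you want to know why a variant fails, since it measures Cascade binding to biotinylated DNA and is easy to learn. SPR gives finer kinetics, but optimisation could consume your three days. Capillary electrophoresis is better for mapping cuts. If the reporter misbehaves, follow plasmid degradation on agarose gels.

Expect a ranking rather than an absolute prediction, because supercoiling, expression levels and priming also matter in cells. Calibrate it with transformation assays on a strong, an intermediate and a weak variant.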